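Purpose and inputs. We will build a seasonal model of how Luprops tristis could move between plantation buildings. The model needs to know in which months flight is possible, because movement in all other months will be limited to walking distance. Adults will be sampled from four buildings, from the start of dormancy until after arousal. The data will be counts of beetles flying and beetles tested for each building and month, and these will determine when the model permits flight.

A count of fliers among dormant beetles depends on how they are tested. Fully dormant L. tristis do not fly when tossed, but fly en masse from a wet tile. Toss counts would therefore write a false flightless season into the model. Light and food cannot replace the toss, as fully dormant beetles ignore both.

We will obtain the counts as follows.

1. An earthen tile will be set in a plastic tray without touching the walls. Water will be added until the tile is half covered, leaving an exposed surface with water all around.
2. Since no waiting period is established, a pilot will time the takeoffs. We will fix a cutoff well beyond the slowest and keep it throughout.
3. For each building, 20 randomly collected beetles will be placed on the tile and left to stay or fly.
4. We will record the number flying and the number tested. The remainder will be coded as showing no flight, because the test may miss capable individuals.
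5. Testing will be repeated monthly until after arousal.

The beetles probably leave to escape wetness, although the tile may instead give torpid animals time to rouse. The procedure holds under either explanation, and the model will assume neither. Nor will the proportion leaving the tile be used as a natural dispersal rate, since it measures flight under test conditions.

The published behaviour comes from a single site, so our first samples will also confirm it locally. Any sample without flight will prompt a check of the setup with active beetles and dissection of the dormant ones. Months with takeoffs will be modelled as permitting flight, and blank months with intact muscles will be run both ways. We will impose walking alone only where dissection confirms degeneration.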